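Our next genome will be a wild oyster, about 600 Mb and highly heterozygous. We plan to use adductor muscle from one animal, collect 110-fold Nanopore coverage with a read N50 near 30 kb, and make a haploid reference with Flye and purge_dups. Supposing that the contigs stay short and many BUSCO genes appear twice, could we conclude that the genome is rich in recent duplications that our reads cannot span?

Not yet. You would be inferring properties of an object from a reconstruction fed two versions of it. Differences between versions can themselves produce extra copies and breaks, and removing copies from the finished product leaves those breaks behind.

Your oyster's haplotypes could thus imitate duplications, leading you to overstate both gene expansion and the need for longer reads. This is a suspicion, since the remedy below rests on a few much smaller tunicate genomes, and oysters have real repeats too.

Test it by taking away the suspected alternative reads. Align with LAST and last-split to the whole assembly, including the allelic contigs flagged as haplotigs. Remove reads assigned to them, retain all others, and rebuild with Flye. Iterate, resetting depth cutoffs, until no haplotigs are flagged. If alleles were responsible, contiguity should rise and duplication fall without appreciable loss of BUSCO completeness.

Select the round that best balances those two measures, which may precede the last, and compare it with your once-purged draft. Before calling any remaining pair a true duplication, map the original, unfiltered reads to that assembly and look for roughly full depth on each copy.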